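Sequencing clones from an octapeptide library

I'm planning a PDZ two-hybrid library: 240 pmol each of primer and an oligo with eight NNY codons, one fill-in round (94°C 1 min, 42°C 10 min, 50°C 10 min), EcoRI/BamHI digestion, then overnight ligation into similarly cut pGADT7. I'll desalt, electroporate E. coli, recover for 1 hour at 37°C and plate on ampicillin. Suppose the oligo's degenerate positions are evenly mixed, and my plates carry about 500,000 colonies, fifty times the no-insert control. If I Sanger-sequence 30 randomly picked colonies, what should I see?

Eight NNY codons allow 32^8, or about 10^12, DNA sequences, while 240 pmol contains about 1.4 × 10^14 molecules. Transformation therefore limits diversity, and independent clones will almost never match. A single fill-in also gives each template its own complement, with no later melting step to create mismatched duplexes and mixed traces.

Division during recovery could make some colonies siblings. An hour allows roughly one or two doublings after the lag, so 500,000 colonies might represent 125,000 to 250,000 founders. Thirty picks contain 435 pairs, making the chance of any duplicate only about 0.2 to 0.3%. Repeats would become likely only with fewer than about a thousand founders.

The large amount of insert deserves more attention. A microgram of pGADT7 is only about 0.2 pmol, so ligating the whole preparation could give a thousandfold excess, favoring concatemers and capping vector ends before they can circularize. The two different overhangs mean that a tandem clone normally needs at least three inserts, which is uncommon at an ordinary severalfold excess. The good yield is consistent with productive ligation, although it cannot exclude some tandems, so only an appropriate aliquot of insert should be used.

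The expected result is about 29 or 30 insert-bearing clones, all different and mostly carrying a single in-frame 24-base random region. The 2% background predicts zero or one empty vector, occasionally two, and an odd synthesis deletion or tandem insert would be unsurprising. Intact random codons will end in C or T, so they will encode no stops, Met, Trp, Gln, Glu or Lys. Across roughly 240 codons, serine should appear about 30 times and each of the other fourteen amino acids about 15 times.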